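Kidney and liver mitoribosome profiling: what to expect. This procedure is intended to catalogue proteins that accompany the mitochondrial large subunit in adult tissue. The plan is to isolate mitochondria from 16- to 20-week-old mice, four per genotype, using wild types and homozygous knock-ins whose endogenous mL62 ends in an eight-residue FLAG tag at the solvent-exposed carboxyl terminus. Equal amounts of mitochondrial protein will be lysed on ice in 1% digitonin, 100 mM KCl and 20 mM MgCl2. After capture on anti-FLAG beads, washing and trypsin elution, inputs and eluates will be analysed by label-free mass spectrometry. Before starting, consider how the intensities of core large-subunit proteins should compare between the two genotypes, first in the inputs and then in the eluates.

It helps to follow mL62 from synthesis to the spectrometer. It is made in the cytosol, imported using an amino-terminal presequence and built into the large subunit. Import processing leaves a carboxyl-terminal FLAG in place, and expression from the endogenous locus should keep its abundance near normal. Your homozygotes have no untagged copy to compete with it. The tag could in principle impair assembly and lower large-subunit levels, but eight residues at an exposed terminus are unlikely to do so, and the inputs would reveal a substantial defect.

At lysis, some ribosomes could be left in the pellet, because they are attached to the inner membrane. However, 1% digitonin is a suitable way to release them, and 100 mM KCl with 20 mM magnesium should preserve the subunits and many monosomes. Incomplete extraction would reduce yield similarly in both genotypes.

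At capture, any free mL62 would bind the beads without bringing a ribosome along. It would have to dominate the tagged pool and exhaust the beads to spoil the experiment, which is unlikely for an integral subunit protein expressed at its normal level. Trypsin then releases peptides from the captured particles whether or not the FLAG interaction is broken. It also releases some antibody and background peptides, but these occur in both genotypes.

You should therefore see approximately equal core large-subunit intensities in wild-type and knock-in inputs within each tissue. In the eluates, those proteins should be strongly enriched as a group in the knock-ins, roughly tenfold to a hundredfold or more, with wild types giving low background or missing values. Small-subunit proteins should also be enriched through captured monosomes, probably less strongly. Avoid normalising the eluates to equal total or median intensity, since that could shrink the real difference.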